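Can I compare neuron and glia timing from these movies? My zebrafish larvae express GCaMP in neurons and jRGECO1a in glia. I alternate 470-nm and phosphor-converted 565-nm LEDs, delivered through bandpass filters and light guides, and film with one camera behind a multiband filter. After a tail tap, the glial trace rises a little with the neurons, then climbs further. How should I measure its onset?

Phosphor-converted 565-nm LEDs also give off violet light near 425 nm, which can get through a narrow excitation filter. Violet excites GCaMP, and your multiband filter passes the resulting green light into the "glial" frames. Part of that early change could therefore come from neurons, whichever onset detector you use. How much is not established, since sensors often respond weakly or differently under violet light.

Before timing anything, put a 450-nm longpass in front of the 565-nm LED. Film a GCaMP-only larva with the filter in and out, keeping other settings fixed. If those frames dim by more than the filter's ordinary loss, you had a leak and should record again with it fitted.

Only then deal with blue light exciting jRGECO1a, which the longpass cannot prevent. Image purified red protein and buffer at several intensities, preserving your experimental ratio of power × exposure between LEDs. The slope of blank-subtracted F470 against F565 is C. If the contamination matters, calculate F470 − C × F565 before ΔF/F, and compare onsets afterward.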